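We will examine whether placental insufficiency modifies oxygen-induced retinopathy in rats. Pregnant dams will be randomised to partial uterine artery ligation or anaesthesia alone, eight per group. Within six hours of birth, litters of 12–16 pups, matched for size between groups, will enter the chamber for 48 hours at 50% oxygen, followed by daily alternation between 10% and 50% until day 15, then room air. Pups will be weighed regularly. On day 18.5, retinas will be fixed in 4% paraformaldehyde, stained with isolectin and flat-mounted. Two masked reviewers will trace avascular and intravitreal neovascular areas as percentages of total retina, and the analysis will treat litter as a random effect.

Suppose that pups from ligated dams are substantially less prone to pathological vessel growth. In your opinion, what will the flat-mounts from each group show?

The natural expectation is less intravitreal neovascularisation in pups from ligated dams. The opening 48 hours at 50% oxygen is twice the usual first exposure, which might shift overall severity. To erase the contrast, though, it would have to nearly abolish disease in controls. One extra day is unlikely to do that, because the repeated cycling and return to room air that drive tuft formation remain, and both groups share the schedule.

The expectation holds. Controls should show a peripheral avascular rim with tufts along its border, while the ligated group should show fewer or smaller tufts and a lower percentage neovascular area. Their avascular area may also be smaller, but need not be.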